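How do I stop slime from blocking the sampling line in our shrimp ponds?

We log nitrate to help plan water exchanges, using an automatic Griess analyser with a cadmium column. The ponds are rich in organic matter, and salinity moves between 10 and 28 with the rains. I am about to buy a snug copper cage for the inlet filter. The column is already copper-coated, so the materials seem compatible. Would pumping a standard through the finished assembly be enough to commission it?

Best answer: Buy a plastic cage, put a 0.45 µm polyethersulfone filter in a plastic holder, and deal with the slime by changing filters regularly. Keep brass, bronze and copper paint away from the inlet too.

Copper there could hide anywhere from a fifth to nine tenths of your nitrate. Salty water containing thiols, which your ponds may well have, seems to keep leached copper in the Cu(I) state. That is thought to break down the diazonium intermediate from which the pink dye forms, although the mechanism has not been measured directly.

Your standard would probably pass regardless, because it contains no thiols. Adding copper sulfate to it would settle nothing, since cadmium systems cope with Cu(II) up to about millimolar levels. As for the column, its cadmium corrodes preferentially, so the coating should stay metallic. Your cage would be free to dissolve.

If you still want to consider the cage, commission it this way.

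1. Collect fresh pond water at low, middle and high salinity.
2. Run each batch several times through the caged inlet and through an entirely plastic one. Let the water stand as long as it normally would between readings.
3. Work out percentage bias as 100 × (caged/plastic − 1). Reject the cage if the shortfall clearly exceeds the scatter among repeats.
4. Make the same comparison with nitrate in artificial seawater plus 8 mg/L glutathione. Humic acid is no substitute for this thiol.

A roomier, ventilated cage may interfere less, but nobody has established a safe gap, so it needs the same checks.

Whichever inlet you install, watch how quickly it clogs and set your filter changes accordingly. Also fill bottles away from the inlet just as the analyser samples, and have them measured separately. Look for a shortfall that changes with salinity, which no constant correction will fix.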